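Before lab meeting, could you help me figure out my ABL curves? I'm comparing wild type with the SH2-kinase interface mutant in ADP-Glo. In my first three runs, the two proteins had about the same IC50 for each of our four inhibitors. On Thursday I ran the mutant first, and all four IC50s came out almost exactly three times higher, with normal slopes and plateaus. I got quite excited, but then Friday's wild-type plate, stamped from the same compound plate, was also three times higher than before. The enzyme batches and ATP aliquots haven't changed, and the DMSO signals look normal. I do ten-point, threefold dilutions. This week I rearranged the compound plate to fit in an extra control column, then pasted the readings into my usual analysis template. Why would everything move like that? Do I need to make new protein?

You almost certainly don't need new protein. A threefold shift is exactly one dilution step, so my bet is that the rearranged plate and your template are one column out of register. Since wild type moved too, there's no evidence of a mutant effect.

- Check the mapping first. Lay the new plate map beside the raw export and template, and follow the top dose through. If your second dilution is labeled as the top concentration, every IC50 reads threefold high with a normal shape. Correct the assignments, including the control wells, and refit both days.
- If the mapping is right, suspect the compound plate. The new control may have replaced the top dose, or the series may have gained an extra dilution. Check your worksheet or dispenser program, and refit only if you can establish what went into the wells.

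If neither check settles it, make a fresh series of one inhibitor from stock and run it beside the current series, using wild type on one assay plate. If the fresh series restores the old IC50, remake the compound plate. If both read high, check whether the stamping volume or intermediate dilution changed with the layout.

For lab meeting, show Thursday's mutant beside Friday's wild type, since they share a compound plate. In future, run both proteins together and have the template read concentrations from the plate map.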